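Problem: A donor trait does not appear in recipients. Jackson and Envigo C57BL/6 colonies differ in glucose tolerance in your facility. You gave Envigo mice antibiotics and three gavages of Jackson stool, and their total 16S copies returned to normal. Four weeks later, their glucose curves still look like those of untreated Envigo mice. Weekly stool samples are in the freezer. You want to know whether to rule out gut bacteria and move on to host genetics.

The transfer ran from Jackson into Envigo, a direction in which gavage can fail despite antibiotics, even when the opposite direction works. Native regrowth restores total load by itself, so these mice may never have carried the community you meant to test.

Check: Sequence the frozen stool alongside untreated mice from both colonies and any antibiotics-only controls. In the untreated mice, add each variant's log2 donor-to-recipient abundance fold change to its log2 prevalence ratio. Among variants with an adjusted differential-abundance P below 0.05, count scores above 4 as donor markers and those below −4 as native markers.

Interpretation: If donor markers stayed scarce while native ones returned, the glucose results cannot exclude a microbial cause. Sustained replacement would make host factors more plausible.

Remedy: Pilot each direction for four weeks before repeating. Switching to caecal material is unlikely to help. Co-housing shortens Taconic-to-Jackson transfer from about a week to about a day, but it is untested for this failure, so verify it with the same markers before relying on it.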